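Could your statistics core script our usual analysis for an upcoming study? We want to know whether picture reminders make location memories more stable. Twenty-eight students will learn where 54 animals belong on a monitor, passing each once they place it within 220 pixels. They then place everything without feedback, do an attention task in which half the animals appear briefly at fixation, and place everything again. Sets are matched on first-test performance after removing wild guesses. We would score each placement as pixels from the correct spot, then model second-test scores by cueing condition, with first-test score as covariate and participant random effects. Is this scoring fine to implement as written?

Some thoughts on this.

Distance from the correct spot measures accuracy, so the scoring works only if accuracy can stand in for stability. Several familiar concerns look small. Matching sets and adjusting for the first test address baseline differences, removing wild guesses before assignment should not favour either condition, and pictures shown at fixation provide no new information about the correct locations.

The learning criterion matters more. With a tolerance of 220 pixels, a student can pass while holding a location that is appreciably wrong. The first test then acts as another learning episode, because placing an animal without feedback rehearses the student's own version. A later reminder is likely to reactivate that version, error included. Cueing could thus hold a memory firmly in place without bringing it any closer to the target.

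Consider an animal placed 100 pixels left of its target on the first test. Placing it on exactly the same spot next time scores 100 again. Placing it 100 pixels to the right also scores 100, although the response has moved 200 pixels. The covariate cannot separate these cases, because direction was discarded before modelling. The usual analysis might detect some reduced drift indirectly, but it could readily return a null result despite real stabilization.

The scoring should therefore be changed before it is scripted. Retain the coordinates and use the distance between each animal's first and second placements as the primary outcome, modelled by cueing condition with first-test error as a covariate and participant random effects. Keep distance from the correct spot as a secondary measure of accuracy. Whether reminders will actually preserve students' own errors is uncertain, but the proposed score's inability to distinguish a fixed memory from a moving one follows directly from the geometry.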